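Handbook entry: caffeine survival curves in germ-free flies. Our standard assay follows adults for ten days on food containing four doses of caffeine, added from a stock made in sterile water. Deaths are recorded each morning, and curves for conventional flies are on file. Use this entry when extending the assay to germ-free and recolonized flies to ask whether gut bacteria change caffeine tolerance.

The usual approach keeps the established recipe, which can fail with DMSO stocks: 2.5% DMSO can kill germ-free adults while sparing conventional ones. Those assays should start near 0.25%, with the vehicle tested in every microbial condition. Our caffeine is dissolved in water, so proceed normally.

1. Keep the recipe and doses, because there is no DMSO to reduce.
2. Equalize added water, so that only caffeine varies.
3. Give each microbial condition caffeine-free food, because baseline survival may differ.
4. Run all groups together, comparing each with its own control to isolate caffeine's effect.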